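Imaging yeast with faulty lipid synthesis is supposed to show whether the membrane-binding protein α-synuclein depends on particular lipids. It collects in spots while soluble controls stay diffuse. However, a harmless fluorescent protein with a membrane anchor also collects in spots, because these cells mishandle membrane cargo generally.

In malaria parasites, candidate gene-activating domains are fused to the DNA-binding protein TetR. A drug releases the fusion from DNA, and the lost signal is attributed to the domain. Yet TetR alone can activate the gene, by an unknown route. Both comparisons remove much more than the property under test.

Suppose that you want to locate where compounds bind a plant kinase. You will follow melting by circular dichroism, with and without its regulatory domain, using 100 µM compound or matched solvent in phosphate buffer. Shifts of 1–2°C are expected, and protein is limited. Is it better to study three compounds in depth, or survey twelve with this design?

Solvent wells likewise omit everything about a compound, including its ordinary tendency to stick.

| Case | Claimed feature | Accompanying factor | Fair comparison |
|---|---|---|---|
| Yeast | Lipid recognition | Membrane load | Anchored inert protein |
| Parasite | Activating domain | TetR on DNA | TetR alone |
| Kinase | Fit to a pocket | Weak contacts, probably hydrophobic | Detergent |

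The survey could thus yield twelve false assignments to one sticky domain. Study three properly. On Hsp70, detergent can cause a 1–2°C shift that disappears with a domain, so that pattern need not signify a site. Evidence from other labs is mixed, and your kinase needs its own check.

Run 100 µM CHAPS on both constructs, noting how far and which way the melting temperature moves, since it can rise or fall. Because detergent is only a rough stand-in, also titrate each compound by surface plasmon resonance. Require saturation and plausible stoichiometry before assigning any domain.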